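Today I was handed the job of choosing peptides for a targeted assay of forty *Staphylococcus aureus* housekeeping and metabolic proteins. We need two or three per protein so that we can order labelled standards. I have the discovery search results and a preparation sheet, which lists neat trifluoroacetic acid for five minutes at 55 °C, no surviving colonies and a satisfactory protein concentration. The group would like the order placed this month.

My choices can only be as good as the discovery list, and that extraction worries me. It works for many bacteria, but in this species I could be seeing just a third of the peptides that bead-beating would offer. The sheet would read the same either way, since dead cells and adequate protein do not establish depth. I might drop measurable targets or buy second-rate standards.

The size of the penalty is not well established across strains, so I need to see it in ours. I will split one culture into acid and bead-beaten triplicates. For the latter, I will heat 2 OD units in 500 µL of 2% SDS at 95 °C for 10 minutes, then beat with 0.1 mm silica (three 45-second cycles, 6.5 m/s, 90-second rests). After spinning, I will clean 20 µg of protein on 150 µg of SP3 beads, reduce, alkylate and digest overnight at 37 °C with 1:50 trypsin.

Loads and acquisition must match, and match-between-runs stays off. If beating gives clearly more fully cleaved peptides, I will use it for both peptide selection and the final assay. The order waits until then.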